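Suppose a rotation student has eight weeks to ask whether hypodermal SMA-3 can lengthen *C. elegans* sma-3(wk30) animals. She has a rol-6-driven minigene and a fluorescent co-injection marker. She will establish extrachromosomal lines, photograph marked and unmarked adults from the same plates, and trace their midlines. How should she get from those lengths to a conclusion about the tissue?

Arrays are inherited by only some offspring, so each line supplies its own mutant controls. Define the gain as G = (mean carrier length ÷ mean sibling length) − 1.

A gain requires both that the tissue can contribute and that the construct supplies SMA-3 effectively enough to show it. A value near zero does not reveal which requirement failed. That ambiguity is real here, as rol-6p::sma-3 can give no gain alone yet add length alongside pharyngeal constructs. The design follows from this.

1. One driver can miss a contribution, so she should begin with one known to rescue wk30, elt-3p::gfp::sma-3 (pCS223), injecting rescue constructs at 5–50 ng/μL. She can expect G of about 0.2.
2. A partial gain needs a scale, so she includes native-promoter sma-3 to find the attainable G.
3. A contribution can appear only in company. If rol-6 fails alone, she co-injects it with myo-2p::sma-3 and marg-1p::sma-3 and calculates D = G(all three) − G(pharyngeal pair). A consistently positive D means the rol-6 construct adds to rescue. Raising its dose alone is no substitute and does not help.
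4. Length also depends on age, and the mutants develop slowly. She measures at both 96 and 120 hours after egg laying at 20°C.
5. Gains differ between laboratories, and pCS223 differs from the minigene in cassette as well as promoter. She therefore tests a single cassette under rol-6, elt-3 and the native promoter in a null background, holding dose and marker constant, and calculates G for several healthy lines at 120 hours. This tells her which driver works, though not why.

If all three fail, she repairs the cassette or array. If rol-6 rescues, she keeps it, and if elt-3 rescues where rol-6 doesn't, she switches. If only the native promoter works, she measures D before judging the hypodermis.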